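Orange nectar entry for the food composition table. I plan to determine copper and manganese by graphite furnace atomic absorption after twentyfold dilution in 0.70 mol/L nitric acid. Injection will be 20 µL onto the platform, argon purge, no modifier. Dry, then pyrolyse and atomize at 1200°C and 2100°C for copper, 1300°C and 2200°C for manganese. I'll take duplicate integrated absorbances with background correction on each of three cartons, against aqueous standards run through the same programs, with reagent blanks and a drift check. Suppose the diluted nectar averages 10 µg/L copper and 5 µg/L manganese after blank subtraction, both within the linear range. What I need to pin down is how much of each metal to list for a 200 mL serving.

Let's start with what lands on the platform. Our 20 µL carries 200 pg of copper and 100 pg of manganese, comfortably above the few to roughly twenty picograms that give 1% absorption. If the nectar is roughly 12% sugar, we also inject about 120 µg of sugar. That chars long before atomization, leaving a little carbon that can build up over many firings. Background correction and integrated absorbance handle modest background and peak-shape changes, and our drift check watches for buildup.

Could chloride carry off the metals without a modifier? At roughly tens of milligrams per litre in the nectar, we inject around a nanomole of chloride against 14 µmol of nitric acid. That is an excess of about ten thousandfold, which favours driving chloride off as HCl and leaving the metals as nitrates and then oxides. Potassium amounts to only about a microgram or less, so serious matrix suppression is unlikely.

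Next we have the pyrolysis temperatures, which are toward the upper end for these metals without a modifier. If standards lost metal while the nectar residue retained it, we would read high. But both metals are fairly involatile, and the standards see the same program, so only the difference in loss counts. It would need to reach roughly 10 to 20% to matter for a composition table, and nothing here points to that. A spiked nectar sample would be an easy confirmation.

So we can take the readings as they stand. Multiplying by twenty gives 200 µg/L copper and 100 µg/L manganese in the nectar. For a 200 mL serving, we list 40 µg (0.04 mg) of copper and 20 µg (0.02 mg) of manganese.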